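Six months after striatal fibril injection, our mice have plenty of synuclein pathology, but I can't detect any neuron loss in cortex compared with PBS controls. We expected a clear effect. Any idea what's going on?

Most likely there is little cortical loss to find yet. In wild-type mice, striatal fibrils often produce abundant cortical pathology without a measurable fall in total neurons at six months. Loss is better established in the ipsilateral substantia nigra.

The next possibility is that your counts dilute a real effect. Inclusions concentrate in a minority of neurons, particularly in layer 5, so even substantial death among them can disappear into variation between animals. Counting per area can also hide loss if the tissue shrinks. Recount blind, by layer, in the most affected region, using stereology and measuring cortical thickness. Pair NeuN with Nissl, since stressed neurons can lose NeuN.

The quickest check is to stain your nigral sections for tyrosine hydroxylase. Ipsilateral loss, often around a third by this stage, would show that the model is causing degeneration. If the nigra is intact and has few inclusions, check injection placement and fibril sonication, aiming for fragments around 50 nm. Keep PBS mice as the comparison, because the opposite cortex also develops pathology.

If the recount is flat, report the confidence interval to show how much loss you can exclude. For the next cohort, add a nine to twelve month endpoint and label corticostriatal neurons with a retrograde tracer at injection, so you can count the exposed population directly.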